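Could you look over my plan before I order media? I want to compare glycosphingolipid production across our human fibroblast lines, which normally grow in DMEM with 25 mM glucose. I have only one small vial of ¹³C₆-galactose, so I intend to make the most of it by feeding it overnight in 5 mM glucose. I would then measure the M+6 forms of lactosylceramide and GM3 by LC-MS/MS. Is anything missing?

Your switch to 5 mM glucose is what worries me. It reportedly weakens labeling considerably, perhaps because fibroblasts lose more in lipid synthesis than they gain in tracer enrichment. Stay at 25 mM and add 2.5 mM labeled galactose to unstarved cells. The evidence is only qualitative, so before any reduction, compare labeled amount and fraction after 24 hours at 0, 5 and 25 mM with equal tracer. Also, sum M+12 with M+6. Epimerization labels the lipids' glucose too, so M+6 alone captures under a third of your product.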